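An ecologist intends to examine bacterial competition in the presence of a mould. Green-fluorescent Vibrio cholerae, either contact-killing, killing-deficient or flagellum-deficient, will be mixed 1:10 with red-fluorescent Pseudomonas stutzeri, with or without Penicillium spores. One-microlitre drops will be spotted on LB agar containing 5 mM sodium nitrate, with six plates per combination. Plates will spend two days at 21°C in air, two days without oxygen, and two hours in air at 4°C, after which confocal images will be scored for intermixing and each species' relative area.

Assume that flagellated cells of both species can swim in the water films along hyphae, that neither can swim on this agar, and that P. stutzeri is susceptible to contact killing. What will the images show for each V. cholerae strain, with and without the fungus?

I start with the mould, which lays down wet hyphae during the aerobic days. Removing oxygen stops its growth, but might its remaining metabolism alter competition? It would have to shift nutrients or pH substantially, and a small, arrested mycelium on rich agar is unlikely to rival the effect of letting bacteria swim. Such chemistry should also affect the flagellum-deficient strain, which provides a useful check.

Next I consider nitrate. It supports anaerobic P. stutzeri growth, while V. cholerae can ferment and reduce it to nitrite. At 5 mM, with a denitrifier consuming that nitrite, I doubt toxicity would overturn the comparisons.

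The fluorescent labels need oxygen to mature, and cold slows that process, especially for red proteins. Two hours in air may leave newer growth dim, but protein matured earlier persists, and scoring area requires only detectable signal. I would check the margins against transmitted light.

Without fungus, I expect segregated sectors. Killers should gain more area than killing-deficient cells, but their advantage will be limited to boundaries, sparing P. stutzeri inside its patches. With fungus, both motile strains should spread along hyphae and intermix more with P. stutzeri. The killing-deficient strain should coexist with abundant red cells, whereas the killer should reach fresh targets and give the greatest green share, with intermixing eventually declining where red cells are eliminated. The flagellum-deficient strain, assuming it still kills, should resemble the killer without fungus. With fungus, it should remain mostly central while P. stutzeri escapes outward and dominates the margin.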